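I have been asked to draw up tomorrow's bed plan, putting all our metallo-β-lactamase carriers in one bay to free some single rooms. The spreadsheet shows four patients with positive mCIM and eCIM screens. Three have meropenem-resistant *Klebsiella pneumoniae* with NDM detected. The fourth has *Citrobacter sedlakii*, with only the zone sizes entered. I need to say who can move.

I recommend cohorting the three confirmed carriers and keeping the fourth isolated separately. At this assay's heavy inoculum, that species' serine enzyme SED-1 may degrade meropenem, while EDTA may merely suppress the cells. Evidence is slight, but a mistake would expose this patient to NDM.

I need carbapenem and ceftazidime-avibactam MICs, PCR, and an mCIM comparing imipenem with imipenem-relebactam against serine and metalloenzyme controls. Relebactam rescue would favor a serine enzyme. True metallo-β-lactamase producers can appear susceptible and PCR negative, so I won't lift precautions without inhibitor results or sequencing.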